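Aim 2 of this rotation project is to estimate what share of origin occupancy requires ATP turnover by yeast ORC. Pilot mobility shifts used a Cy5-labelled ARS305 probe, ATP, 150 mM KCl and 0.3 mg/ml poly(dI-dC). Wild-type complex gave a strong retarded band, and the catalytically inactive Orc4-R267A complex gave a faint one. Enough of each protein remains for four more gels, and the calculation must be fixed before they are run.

Subtracting the mutant signal from the wild-type signal would wrongly credit hydrolysis with most of the occupancy. Despite its normal footprints in gentler buffer, R267A loses ATP-stimulated binding at this stringency, forfeiting a boost of around sevenfold.

The remaining gels will therefore compare unmutated ORC in ATP and in ATPγS, which suppresses turnover and should preserve binding. Occupancy will be shifted/(shifted + free) at subsaturating protein. Because the defect is documented at only one origin, we will run the mutant alongside. Any shortfall that wild type in ATPγS does not share will not be attributed to hydrolysis.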